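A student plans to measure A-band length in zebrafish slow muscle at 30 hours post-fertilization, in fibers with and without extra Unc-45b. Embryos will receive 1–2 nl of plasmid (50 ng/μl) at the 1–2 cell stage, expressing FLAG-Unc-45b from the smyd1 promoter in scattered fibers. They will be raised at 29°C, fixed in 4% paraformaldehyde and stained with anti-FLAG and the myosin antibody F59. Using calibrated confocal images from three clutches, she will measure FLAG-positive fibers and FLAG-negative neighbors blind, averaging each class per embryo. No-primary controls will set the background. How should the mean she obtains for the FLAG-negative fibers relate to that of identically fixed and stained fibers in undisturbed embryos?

The two means should be essentially the same, within normal embryo-to-embryo variation. Injected plasmid is inherited mosaically, so FLAG-negative fibers make little or no extra Unc-45b. The chaperone acts inside the cell that makes it, leaving neighbors to assemble thick filaments of normal length.

Could the burden of overexpression itself disorganize myosin? That would require substantial expression in the fiber being measured, so it bears on the FLAG-positive fibers only. Any negative fiber expressing below the detection limit would carry too little protein to be burdened. The dose, 50–100 pg, is also routine, and fixation shrinkage is shared by both groups. The FLAG-negative neighbors therefore provide a sound baseline for normal A-band length.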